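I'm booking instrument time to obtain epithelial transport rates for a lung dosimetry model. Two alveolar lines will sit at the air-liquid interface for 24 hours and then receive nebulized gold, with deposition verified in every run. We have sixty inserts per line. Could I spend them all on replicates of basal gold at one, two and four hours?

Uneven dosing would be most people's concern, but you verify deposition. My concern is that identical settings needn't give different subjects identical conditions, and anything else that shifts a score gets absorbed into the comparison. In vision experiments, one masking pattern can hide some items better than others. A sorting task that groups those items scores higher, probably because seeing nothing becomes a clue, and is mistaken for better processing.

Your lines may build surface liquid layers differing severalfold in depth. The deeper one dilutes the particles and extends their path, so your model would probably assign that epithelium too low a rate, however many replicates you ran.

Set aside ten inserts per line for pipetting off unrinsed liquid at exposure time. Calculate depth in µm as 10 × µL / cm², using confocal imaging below 10 µm, and add the nebulized liquid. Include a 24-hour harvest, and book three samples per insert: two pooled apical rinses, cells and basal medium. If the deeper culture lags with gold still on top, vary its depth before fitting cellular rates.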